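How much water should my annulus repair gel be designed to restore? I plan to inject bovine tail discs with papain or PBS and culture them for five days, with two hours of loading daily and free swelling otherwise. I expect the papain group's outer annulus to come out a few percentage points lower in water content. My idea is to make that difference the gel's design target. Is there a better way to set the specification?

Establish that water is missing before you design a gel to replace it. Under these conditions, the outer annulus of PBS controls can become wetter than fresh tissue while papain-treated annulus stays near fresh. Your gel could then be built to reproduce culture swelling. This varies between labs, so start by checking yours.

1. Compare outer annulus water in fresh and PBS-cultured discs from about five animals. Use the shift and its variability to size the main run.

2. Randomize discs within each tail to day 0, PBS and papain, and wash them identically. Sample the day 0 discs at once, without injecting or loading them.

3. Decide now how large a difference from fresh you would accept as a match.

4. Collect all cultured discs at one point in the loading cycle, such as after overnight recovery.

5. Cut about 50 mg each of outer annulus, inner annulus and nucleus. Weigh each piece immediately, lyophilize to constant mass, and compute water (%) = 100 × (wet − dry)/wet.

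6. For each region, estimate all three pairwise differences, with animal in the model and confidence intervals adjusted for multiple comparisons. A match requires the whole interval to fit inside your margin.

7. Assay glycosaminoglycan in tissue and medium to verify digestion. The nucleus can lose about half of it with hardly any change in hydration after free swelling.

The number that matters most for your specification is day 0 minus papain. Report PBS minus papain too, since it measures the enzyme's effect within culture. Bear in mind that an annulus with normal water content may still be damaged.

Set the target at the day 0 water content, and make rehydration a design goal only if the papain group falls below it.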